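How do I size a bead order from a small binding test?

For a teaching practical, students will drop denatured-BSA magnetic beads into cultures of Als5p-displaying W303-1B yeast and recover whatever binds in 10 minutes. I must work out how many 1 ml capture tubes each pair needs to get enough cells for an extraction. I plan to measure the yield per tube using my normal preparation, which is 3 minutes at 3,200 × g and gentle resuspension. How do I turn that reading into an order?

Best answer: Measure the yield with cells taken straight from the culture, just as your students will use them. Your normal preparation raises initial adhesion and aggregation in this strain about 1.7-fold, even if you resuspend in the original medium. An order based on it would leave the class with only around 60% of the cells you had budgeted for.

1. Use the same buffered medium for the pilot and the practical, so that neither needs a harvest. Selective synthetic medium with your strain's supplements, 2% galactose and 50 mM MOPS at pH 5.5 works.

2. Grow at least two cultures to the density planned for the class, which should be an OD of at least 1.0.

3. Gently pipette three 1 ml aliquots from each, without centrifuging or vortexing. Don't substitute a slower spin or a rest after spinning, as these are untested ways of preserving the baseline.

4. Add one coated bead per ten cells, and note the number of beads per tube, b. Shake at 170 rpm and 24°C for 10 minutes.

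5. Capture the beads on a magnet and rinse once with 500 µl TE buffer.

6. Release the cells by shaking gently in 300 µl of 1 M NaOH for 20 minutes. Remove the beads and measure the OD600 of 200 µl.

7. Subtract the blank and convert to cells per ml using a calibration for your reader under those conditions. Multiply by 0.3 ml and average the results to get the yield per tube, y.

8. If each pair needs N cells, divide N by y and round up to get the number of tubes, t.

For P pairs, order P × t × b beads plus your usual spares, and write the same direct transfer and shaking conditions into the class handout.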